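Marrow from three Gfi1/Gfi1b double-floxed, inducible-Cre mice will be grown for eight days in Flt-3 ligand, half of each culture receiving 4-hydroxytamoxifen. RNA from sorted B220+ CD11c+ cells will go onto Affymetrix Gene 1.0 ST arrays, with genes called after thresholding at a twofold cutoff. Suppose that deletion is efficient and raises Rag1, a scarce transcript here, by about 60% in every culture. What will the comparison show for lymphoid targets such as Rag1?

The twofold cutoff is larger than the effect being sought. A 60% rise is 1.6-fold, or about 0.68 log2 units, against a threshold of 1. Because Rag1 is scarce, background hybridization will probably compress the measured ratio further. Consistency across three mice cannot rescue it, since replication improves precision without enlarging the change.

Rag1 will therefore almost certainly be absent from the called genes, as will other lymphoid targets with similarly modest increases, despite real derepression. That absence would not show that they are independent of Gfi1 and Gfi1b. Measure Rag1 by RT-qPCR in the paired samples, and test a predefined lymphoid gene set using the unthresholded array data.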